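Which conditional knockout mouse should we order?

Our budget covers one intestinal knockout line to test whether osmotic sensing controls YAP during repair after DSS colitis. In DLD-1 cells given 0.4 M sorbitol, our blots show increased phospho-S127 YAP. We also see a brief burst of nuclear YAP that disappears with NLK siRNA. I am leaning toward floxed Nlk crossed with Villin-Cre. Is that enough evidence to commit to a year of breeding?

Hold the order, because your dose may have picked the wrong gene. Colonic contents rise by only about 100 mOsm/kg during early repair, equivalent to 0.1 M sorbitol. At 0.2 M and beyond, LATS increases YAP phosphorylation and NLK can drive transient nuclear entry, as you saw. At 0.1 M the direction flips: phosphorylation decreases and target genes rise. This response needs OXSR1 and appears independent of NLK.

Repeat the experiment by adding 222 µL of 1 M sorbitol in medium to 2 mL of culture, with plain medium for controls. Lyse at 20 minutes for phospho-S127, phospho-S381 and total YAP, and measure CTGF and CYR61 transcripts in parallel wells. Include OXSR1 knockout and NLK knockdown cells. If losing OXSR1 removes both responses while NLK knockdown spares the fall in phosphorylation, Oxsr1 is the better candidate.

The evidence is slim and other labs have had mixed results, so also compare 0, 0.05, 0.1, 0.2 and 0.4 M at equal density, ideally in primary epithelium too. In animals, osmolality has only been correlated with activation of this pathway.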